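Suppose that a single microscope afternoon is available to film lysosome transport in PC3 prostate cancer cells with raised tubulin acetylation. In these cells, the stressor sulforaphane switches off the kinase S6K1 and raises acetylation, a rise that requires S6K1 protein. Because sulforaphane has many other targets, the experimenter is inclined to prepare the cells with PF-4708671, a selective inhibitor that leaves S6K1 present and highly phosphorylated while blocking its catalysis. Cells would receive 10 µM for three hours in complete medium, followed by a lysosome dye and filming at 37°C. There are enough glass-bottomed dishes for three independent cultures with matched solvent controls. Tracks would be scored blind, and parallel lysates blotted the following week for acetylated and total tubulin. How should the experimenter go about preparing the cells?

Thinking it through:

Would blocking S6K1 actually raise acetylation? Sulforaphane does both things, but that does not make one the cause of the other. If lost catalysis were sufficient, removing the protein, which eliminates essentially all its activity, should favour acetylation too. Instead, the rise needs the protein. Perhaps inactive S6K1 is itself the trigger, but it could just as well permit a response driven by another sulforaphane target. The inhibitor also leaves a highly phosphorylated protein, which may bind different partners from the switched-off form. I therefore see a substantial risk of filming cells with ordinary microtubules.

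Could dose or timing be the greater problem? Ten micromolar is about sixty times the concentration that halves the purified enzyme's activity, a reasonable margin even with serum binding and competing ATP. Substrate phosphates turn over in minutes, and acetylation can rise within hours. Three hours should suffice for inhibition, and more drug would not supply a missing stress signal.

What about the effect fading during filming? Dynamic microtubules turn over in minutes and stable ones over an hour or more, so an hour of staining and imaging could matter after washout. With treatment left in the medium, that concern disappears.

Are sulforaphane's other targets worse than this uncertainty? They could alter transport, limiting what can be attributed to acetylation, but the films would at least show the required state. By contrast, thousands of blindly scored tracks cannot rescue an absent rise, and the blot would reveal it about seven days after the only session. A preliminary blot costs about two days and no glass-bottomed dishes.

I would prepare the cells with sulforaphane, at the dose and duration already known to raise acetylation in PC3 cells, maintained through filming alongside matched solvent controls. I am fairly confident this is the safer choice. Confirm the rise by blot before the microscope afternoon, and describe any transport change as accompanying raised acetylation, with causation still open.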